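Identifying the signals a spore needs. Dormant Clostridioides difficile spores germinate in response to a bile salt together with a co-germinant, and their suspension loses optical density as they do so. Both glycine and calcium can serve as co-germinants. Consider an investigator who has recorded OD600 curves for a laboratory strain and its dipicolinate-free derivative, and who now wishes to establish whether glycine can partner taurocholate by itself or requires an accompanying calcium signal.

The design must separate two concentration ranges. As the only co-germinant, calcium is half-maximally effective at about 2–5 mM. At low-micromolar levels it appears to serve another purpose, probably as a downstream cofactor. Thorough depletion abolishes both functions and falsely suggests that the signal is obligatory.

The proper baseline therefore contains no added calcium but retains its natural background. Suspend dipicolinate-free spores, which cannot flood the well with stored calcium, in buffer that has met neither chelator nor resin. Supply 0.2% taurocholate and 50 mM glycine, and supplement parallel wells with millimolar CaCl2. Germination in the baseline wells means that the signal is unnecessary. Verify small OD changes with a nongerminating control and microscopy.

The trace requirement is examined independently. Titrate EGTA from zero to 50 µM to locate the smallest strongly inhibitory dose, often around 5 µM. Then test that dose and equimolar CaCl2 singly, together, and against no addition. A separate requirement is supported when calcium relieves inhibition yet does nothing alone. This evidence is indirect, as EGTA also binds other metals, and the titration must be repeated for each strain and buffer.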